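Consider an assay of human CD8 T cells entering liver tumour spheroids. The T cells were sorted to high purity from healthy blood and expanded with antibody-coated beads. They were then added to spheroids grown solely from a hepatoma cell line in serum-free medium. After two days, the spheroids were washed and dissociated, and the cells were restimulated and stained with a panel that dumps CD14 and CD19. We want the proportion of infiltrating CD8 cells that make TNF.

Keep the existing dump and calculate the ordinary TNF-positive proportion. The justification follows from how cells reach the final gate.

Suppose the sample contains N CD8 T cells, of which a fraction f carries surface CD14. Let p be the proportion making TNF among those cells, and q the proportion among the rest. The number of producers is Nfp + N(1 − f)q, so the true response is R = fp + (1 − f)q.

A CD14 dump leaves N(1 − f) cells, including N(1 − f)q producers. The observed response is therefore q, and the shortfall is R − q = f(p − q).

This shortfall matters in digests of human liver, where T cells apparently take up CD14 from myeloid cells and p tends to exceed q. Estimates of f there vary between laboratories, so anyone using such tissue should measure it with CD14 in a separate channel.

Here, however, the spheroids consist solely of a hepatoma line. The T cells began as purified blood cells, which rarely carry CD14, and the culture contains no myeloid cells to supply it. Thus f is effectively zero, the retained count is effectively N, and R reduces to q.

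The usual procedure follows.

1. Draw a scatter gate wide enough to include activated lymphocytes.
2. Select singlets and live cells.
3. Select CD45-positive events to remove hepatoma cells.
4. Take dump-negative, CD3-positive, CD8-positive events as the denominator.
5. Set the TNF boundary with a negative control, and divide the number of TNF-positive events by that denominator.
6. Report values with and without restimulation, and summarise them across independent T cell donors.

The resulting proportion answers the question without any change to the panel.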